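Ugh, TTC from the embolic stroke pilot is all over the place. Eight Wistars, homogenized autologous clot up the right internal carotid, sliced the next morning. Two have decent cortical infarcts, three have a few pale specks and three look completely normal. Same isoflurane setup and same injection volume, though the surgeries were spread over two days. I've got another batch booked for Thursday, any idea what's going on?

Most likely the rats got different effective doses of clot. Equal volumes of homogenate can hold very different numbers and sizes of fragments, especially when each rat supplies its own clot. Small pieces lyse or leave specks, while an occasional large one blocks a major branch and gives a cortical infarct.

Next I'd suspect delivery, with clot settling in the syringe or escaping down the pterygopalatine artery. TTC also misses microinfarcts, so your normal brains may have lesions. If you kept the slices, fix them for H&E. Rats can clear fragments under about 40 µm within a day, so finding no clot there doesn't prove a failed injection.

First, line up the outcomes by day, surgical order and clot age. A split by day suggests preparation, while a drift within days suggests settling or aging. Then push a mock dose through the catheter and check what comes out under a microscope.

For Thursday, make one batch from a donor on Wednesday, leaving it two hours at room temperature and then overnight at 4°C. Sieve to a narrow range, say 50 to 100 µm for scattered lesions, count the fragments and resuspend before each dose. Tie off the pterygopalatine, inject over about a minute, flush, and hold the rats at 37°C.

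If you want consistent territorial infarcts, switch to a single clot placed at the MCA origin, ideally confirming a sustained drop of about 70% by laser Doppler.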